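In β2-adrenergic and adenosine A2A receptors refined by ligand-directed modeling and screened with the docking program ICM, some models that reproduce the ligand's crystal pose screen worse than the starting crystal, while some with different poses screen better. Refinement reshapes a pocket around one ligand, and screening uses that pocket to rank known binders (actives) above presumed nonbinders (decoys). Keeping only crystal-like poses can therefore discard the best model.

In the β2 receptor, even a flipped pose that keeps similar contacts can win. In A2A, unusual poses win most clearly when the starting crystal holds a ligand of opposite effect, an easy baseline. In M2 muscarinic and H1 histamine receptors, models missing ionic contacts can match or beat the crystal. However, some unusual poses give nearly random screening. For β2 refined around the agonist BI-167,107, more crystal-like contacts do pick the winner.

Refinement shifts which chemical families a pocket favors, so a model's success probably depends on which families dominate the actives. Alternatively, unusual winners may be lucky picks on a particular ligand set.

Use this recipe, which usually finds a model better than the starting crystal and outperforms choosing by score alone. Whether it beats pose filtering isn't established.

1. Keep the top 25 complexes by equally weighted, normalized docking and protein-quality scores.

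2. Record each complex's interaction fingerprint, which lists its hydrophobic, aromatic, ionic and hydrogen-bond contacts by residue.

3. Cluster by Jaccard distance, 1 − (shared contacts / contacts in either complex), cutting at about 0.6.

4. Screen each cluster's top scorer, including single-member clusters, keeping the best of three dockings per compound.

If affordable, screen every member of small clusters. A lower-ranked member can beat the top scorer. Always screen the starting crystal too, since this exposes refinements that look right but perform worse. Compare recovery of actives overall, and by family in the top 1%, 5% and 10%.

Before trusting a pose filter, screen the crystal, a few models that pass and equally many cluster representatives that fail. Pick each group's winner on half the actives and decoys, then compare on the other half, estimating noise by bootstrap resampling. Run this check for other proteins, docking programs, simulation snapshots or predicted structures too, where the effect isn't established.

Crystal agreement remains the right measure when you want to reproduce a binding mode or verify a docking setup for one fixed crystal. For choosing screening models, follow the check. If the crystal wins, use it. Otherwise, keep the filter if passing models win or tie. If a rejected model wins beyond noise, drop the filter and try the cluster representatives first.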